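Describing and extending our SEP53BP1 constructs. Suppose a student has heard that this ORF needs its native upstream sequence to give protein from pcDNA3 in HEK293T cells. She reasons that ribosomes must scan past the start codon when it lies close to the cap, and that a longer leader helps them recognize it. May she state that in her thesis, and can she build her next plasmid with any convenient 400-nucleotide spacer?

The answer to both questions is no. The bare ORF yields plentiful mRNA without detectable protein, and the native leader yields protein despite carrying upstream AUGs. Better start-codon recognition is one possible explanation, but a larger supply of translatable mRNA is another.

1. State the effect as fact and the mechanism as a hypothesis. The AUG-free native leader reduces the product of a downstream AUG, which fits the scanning idea. However, an unrelated leader appears to do likewise without increasing microprotein, so reduced leaky scanning cannot be assumed to rescue expression.

2. Build with the complete V3 leader, replacing both upstream AUGs with GCG. This choice matters most for yield. An arbitrary AUG-free spacer gives no gain even when matched for length and GC content, and the native leader loses effectiveness as its 5′ end is cut back. Upstream translation is not required.

3. Match the 3′ ends in any comparison. With an extension tagging the overlapping frame, the roughly 70-nucleotide vector leader gives a weak band and the intact native leader does no better, so changing both ends obscures what the leader contributes.

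4. Include the bare ORF and empty vector, and assay RNA as well as protein. This distinguishes a lack of transcript from a lack of product. Mutate the microprotein's start codon to establish the band's identity.

5. Evaluate the plasmids in transfected cells. Delivery as capped, polyadenylated mRNA narrows the advantage, and HEK293T extract reverses it. Choose a short leader when making a cell-free size marker.

6. Limit the thesis claim to this ORF and transient expression system, because the benefit is unproven for other ORFs and the endogenous transcript. Write that the native leader increases plasmid-derived SEP53BP1 in HEK293T cells by an unresolved mechanism, and proceed with the AUG-free V3 construct.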